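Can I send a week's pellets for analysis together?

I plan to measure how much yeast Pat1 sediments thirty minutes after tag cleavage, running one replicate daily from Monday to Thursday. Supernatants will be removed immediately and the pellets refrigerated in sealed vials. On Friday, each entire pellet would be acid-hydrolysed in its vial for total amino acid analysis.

Best answer: Unequal storage matters when a sample keeps changing and the assay distinguishes its earlier and later forms. A drug metabolite can go missing during plasma preparation, probably by conversion, although total radioactive label is still recovered well. Pat1 condensates also change, probably by maturing. They resist salt, and need more arginine after a day than an hour, so anyone wanting soluble protein should add it early.

Your measurement resembles the total label. The amount in each vial is fixed once the supernatant is gone, and hydrolysis releases amino acids from fresh and matured protein alike. Keep your schedule, and hydrolyse all four together on Friday.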